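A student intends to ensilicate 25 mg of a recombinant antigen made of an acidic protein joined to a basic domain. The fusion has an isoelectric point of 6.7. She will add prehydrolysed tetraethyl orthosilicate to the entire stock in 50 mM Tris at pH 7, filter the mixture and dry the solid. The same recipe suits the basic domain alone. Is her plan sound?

What could she lose?

She could lose nearly everything. Even with a basic domain attached, an acidic protein can yield essentially no filterable powder in Tris.

Would more precipitate after adding magnesium show success?

No. Magnesium can increase the solid while most protein stays uncaptured.

What should she do first?

She should compare 1 mL reactions in Tris and in 50 mM glycine at pH 7.4, which can capture such a fusion almost completely, and assay the supernatants and washes. If Tris leaves substantial protein behind and glycine captures it, she should use glycine.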